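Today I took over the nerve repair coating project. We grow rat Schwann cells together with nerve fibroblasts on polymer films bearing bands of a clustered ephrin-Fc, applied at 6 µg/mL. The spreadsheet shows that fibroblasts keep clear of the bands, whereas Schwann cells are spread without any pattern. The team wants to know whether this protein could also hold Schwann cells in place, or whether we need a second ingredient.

It is tempting to start shopping for that ingredient, but all I know is that 6 µg/mL repels fibroblasts. Schwann cells might register the ephrin and still receive too little signal to halt. I need to go at least fivefold higher before ruling it out.

I will coat films at 6 and 30 µg/mL in one session, with Fc-only films matched to each for molarity and antibody. For each cell type, I will work out cells per unit area on and off the bands, then divide the on-band density by the sum of both. A useful coating would put Schwann cells above 0.5 and fibroblasts below it, with controls around 0.5.

Should the Schwann cells stay uniform, a difference in downstream phosphorylation across the bands would persuade me to go higher. Should they gather, I will need movies to tell stopping from attraction or stickiness.

I am extrapolating from sparse evidence on EphB1 and embryonic neurons, and our polymer may bind protein differently. I will promise the team a titration before recommending any concentration.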